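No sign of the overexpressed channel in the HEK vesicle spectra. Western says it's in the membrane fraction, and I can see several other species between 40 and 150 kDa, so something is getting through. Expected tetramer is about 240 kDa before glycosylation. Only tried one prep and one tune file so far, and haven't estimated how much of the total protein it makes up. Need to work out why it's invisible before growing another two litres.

My best bet is that the channel is too small a share of the protein. A western detects traces, whereas vesicle spectra show mainly the most abundant species. Run the vesicles on a Coomassie gel beside an untransfected control and BSA standards, and blot them too, in case the channel was lost after the membrane step. As a rough guide, you want a visible extra band, around a few percent of the total. If there isn't one, enrich with a carbonate wash (100 mM, pH 11, if the channel tolerates it), a sucrose gradient or tag capture, or improve expression in small cultures.

Next is the tune, since seeing 150 kDa doesn't show that you can release and transmit 240 kDa. Check transmission with GroEL or beta-galactosidase. Then, assuming an Orbitrap, use high m/z settings, scan to 20,000 at low resolution, raise the trapping gas and step in-source activation from about 100 to 300 V, followed by HCD. Look at your existing data too, because a species near 60 kDa or somewhat above could be monomer from a broken tetramer. If so, it should grow with activation. If tuning fails, try 5% (v/v) glycerol in the spray buffer, since its mild supercharging can help release complexes from bacterial vesicles. It may not carry over to HEK membranes, so compare with and without at identical settings.

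Third, glycans and bound lipids may smear the tetramer into an unresolved hump, probably around m/z 7,000 to 12,000. Isolate wide windows there and activate hard to see whether subunits come off. A broad western band that sharpens with PNGase F supports this, and the fix is expression in GnTI-deficient cells or with kifunensine.

Finally, the channel may be in the membrane but unassembled or aggregated. Solubilise a little in DDM or GDN and run blue native PAGE with a blot, or FSEC if it has a fluorescent tag. If there is no tetramer, try expressing at 30 °C or harvesting earlier.

Hold off on the two litres and do the gels first. If the channel is assembled but stays scarce, affinity purify it and spray from detergent or reconstituted liposomes. Do the same if it's plentiful but stays invisible, as deeply embedded proteins with little exposed surface can be hard to release from vesicles.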